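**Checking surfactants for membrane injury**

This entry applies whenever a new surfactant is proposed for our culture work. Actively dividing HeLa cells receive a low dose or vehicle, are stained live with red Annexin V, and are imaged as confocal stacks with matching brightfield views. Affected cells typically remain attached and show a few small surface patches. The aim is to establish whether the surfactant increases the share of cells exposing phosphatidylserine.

Count patches wherever they occur. Sorting them by location matters in budding yeast, where undamaged bud scars can bind Annexin V and must be recognized by their chitin rings. HeLa cells have neither bud scars nor chitin walls, so ordinary scoring is appropriate and Calcofluor white would add nothing.

1. Code the files and fix one intensity threshold, so that expectations cannot influence the calls.
2. Inspect the full depth of every cell, because one focal plane can miss a small patch.
3. Record lysed and uniformly bright cells in their own category, since they may be dead or dying.
4. Calculate 100 × (cells with at least one patch) / (all cells scored). Counting cells keeps a few heavily marked ones from dominating.
5. Compare surfactant with vehicle across independent cultures, because handling alone can cause some staining.
6. Describe the result as the percentage with local phosphatidylserine exposure at the time of staining, because a snapshot cannot reveal every cell that was ever injured.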